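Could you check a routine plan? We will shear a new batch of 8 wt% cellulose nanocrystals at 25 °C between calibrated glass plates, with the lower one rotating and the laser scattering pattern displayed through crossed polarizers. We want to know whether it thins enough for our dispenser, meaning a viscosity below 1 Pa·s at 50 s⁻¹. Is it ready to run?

Your display will combine light from the suspension with light from a turning fixture, and in such arrangements the instrument's signature can be mistaken for the sample's. Glass plates and optics can put narrow streaks perpendicular to flow, even with crossed polarizers, which would lead someone judging structure to overestimate alignment.

You may well see them. To mislead you, however, they would have to enter the quantity on which you decide. Your criterion is viscosity, calculated from torque, rotation speed and geometry, and stray light changes none of these. The batch passes or fails identically whatever is on the screen.

Go ahead without extra optical controls. Zero the gap, load and trim, guard against evaporation, and apply your standard preshear. Hold at 50 s⁻¹ until the torque is steady, repeat on a fresh loading, and compare the viscosity with your limit.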